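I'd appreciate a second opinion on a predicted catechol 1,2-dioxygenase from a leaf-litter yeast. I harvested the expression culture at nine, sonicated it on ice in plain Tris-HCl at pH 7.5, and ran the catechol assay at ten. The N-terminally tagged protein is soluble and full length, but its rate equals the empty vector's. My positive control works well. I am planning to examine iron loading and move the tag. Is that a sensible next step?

Yes, go ahead. I would ask for a new lysate first if yours had contained cOmplete EDTA-free or EDTA, or had been frozen or stored, because those treatments can hide a working enzyme. Your hour-old extract in plain Tris rules them out.

Purify and desalt some protein, then measure its iron content. In parallel, make a C-terminally tagged or untagged version and assay it with the same handling. If neither explains the result, try related substrates such as hydroxyquinol before questioning the annotation.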